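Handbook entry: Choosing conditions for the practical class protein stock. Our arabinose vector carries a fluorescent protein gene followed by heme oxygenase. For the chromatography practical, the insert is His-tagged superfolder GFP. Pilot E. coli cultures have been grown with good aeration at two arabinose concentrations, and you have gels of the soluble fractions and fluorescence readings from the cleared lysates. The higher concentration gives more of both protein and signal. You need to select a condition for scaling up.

A hasty decision to cut the arabinose would sacrifice yield to fix a shortage this protein cannot have. Lower induction matters when the insert binds biliverdin, as smURFP does, because chains probably accumulate faster than the oxygenase supplies pigment. Even a bright preparation can then be mostly empty. Superfolder GFP makes its chromophore from its own residues, so choose by yield as usual.

1. Confirm the insert against the plasmid record, because the protein determines whether pigment is needed. The oxygenase on this backbone contributes nothing to GFP's chromophore.
2. Compare soluble bands from equal culture volumes, since only soluble protein will be useful in class.
3. Compare blank-corrected fluorescence within the reader's linear range, so that detector saturation does not distort the ranking.
4. Scale up the higher arabinose concentration, since it wins on both counts. Keep the flasks well aerated, because GFP maturation needs oxygen.
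5. Purify on nickel resin and aliquot. No biliverdin incubation or loading measurement is needed, because there is no pigment site to fill.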